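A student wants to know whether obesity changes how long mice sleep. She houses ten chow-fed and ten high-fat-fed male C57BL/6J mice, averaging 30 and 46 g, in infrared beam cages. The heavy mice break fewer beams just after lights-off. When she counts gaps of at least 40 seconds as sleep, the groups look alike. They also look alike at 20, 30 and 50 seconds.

**Question 1. Does agreement across four cutoffs show that sleep is unchanged?**

No. All four can miss the excess sleep that EEG reveals in obese mice, roughly one to two hours daily and notably in darkness. Wider bodies might break beams with smaller movements, although that explanation is untested.

**Question 2. What can she report now?**

She can compare counts per mouse by light phase and two-hour bin, calling them locomotor activity. She should state that they cannot establish whether sleep differs. Even the lower counts do not prove extra sleep, because diet can affect sleep and movement separately.

**Question 3. How can she answer her original question?**

She should record EEG/EMG in both groups, checking that the setup preserves weight gain. The size of the beam error in individual mice is unknown, so any proxy needs simultaneous EEG validation. For each mouse and phase, bias is proxy sleep minus EEG sleep. Mean obese bias minus mean lean bias must be small relative to the effect she expects.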